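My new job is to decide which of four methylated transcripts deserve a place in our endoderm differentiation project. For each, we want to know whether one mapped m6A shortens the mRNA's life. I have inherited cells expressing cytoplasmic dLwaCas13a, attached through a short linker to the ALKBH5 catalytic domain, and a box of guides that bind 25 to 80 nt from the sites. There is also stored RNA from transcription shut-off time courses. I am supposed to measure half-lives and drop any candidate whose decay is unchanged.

A half-life shifts in this experiment through a chain of events: the guide positions the enzyme, the methyl group comes off, and YTHDF2 binds less. My inherited guides probably break that chain at the start. Although ALKBH5 favours single-stranded RNA, this compact fusion works with guides that cover the base, and can fail only 3 nt away. An unchanged decay curve could therefore make me discard a site that was never edited.

Before ranking anything, I will make new spacers, each the reverse complement of a unique 28-nt window containing the m6A. I will start at −14 to +13 around the site and try a shifted, overlapping window too. Evidence for the narrow reach is limited, so the old guides stay in as likely negatives.

After about a day of editor expression, I will confirm demethylation by site-specific SELECT qPCR. Only then will I measure decay, against a non-targeting guide and the same guide with the inactive H204A fusion, since covering the site could itself displace YTHDF2. Candidates without confirmed editing remain untested.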